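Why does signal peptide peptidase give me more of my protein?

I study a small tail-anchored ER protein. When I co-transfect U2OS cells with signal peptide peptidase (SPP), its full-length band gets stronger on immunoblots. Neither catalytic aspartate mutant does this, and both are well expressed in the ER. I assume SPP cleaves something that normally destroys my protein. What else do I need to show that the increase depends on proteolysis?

You need a mutant that cannot cleave but still has both aspartates. Those residues can also help bind and protect an uncleaved partner, so replacing either may remove two functions at once. The second mutant repeats the ambiguity, and normal expression does not resolve it. So far, you know only that the residues are required.

1. Make several substitutions in the conserved PAL motif in transmembrane segment nine. Keep one with normal expression and localization but no detectable cleavage.
2. Co-express your protein with vector, wild type, each aspartate mutant and the PAL mutant. Include an active mutant altered near an aspartate to control for local disturbance. Test every construct on a known substrate, such as XBP1u.
3. From normalized band intensities, calculate the retained effect, R = (mutant − vector)/(wild type − vector). Give its uncertainty across replicates, since a nonsignificant difference from wild type does not show equivalence.
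4. Measure binding by co-immunoprecipitation, correcting for the amount of target recovered. Use a related ER protease as a specificity control.

Read the inactive mutants together. If any has R near one, proteolysis is not required. If the PAL mutant keeps the effect while the aspartate mutants lose both effect and binding, favor protective binding at the active site. If all lose the effect but still bind, favor proteolysis. If all lose binding too, the question stays open.

To probe active-site occupancy, ask whether your protein blocks substrate cleavage by SPP but not by its relative. Measure mRNA, and ideally turnover, before claiming stabilization. Then examine the endogenous proteins in knockouts of each partner, because effects of overexpression need not matter physiologically.

The evidence for this trap comes from one protease and partner, using overexpressed mutants and no structure, so its frequency is unknown. A PAL mutation could disrupt binding in your pair, which step 4 will check.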